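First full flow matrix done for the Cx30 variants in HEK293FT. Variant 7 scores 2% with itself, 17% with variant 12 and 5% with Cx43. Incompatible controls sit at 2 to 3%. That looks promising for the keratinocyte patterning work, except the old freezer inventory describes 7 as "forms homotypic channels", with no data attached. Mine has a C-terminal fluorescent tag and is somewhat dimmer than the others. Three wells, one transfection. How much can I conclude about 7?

Variant 7 probably docks with 12, but you can't yet say that it avoids itself. Three wells from one transfection are one experiment, and weak expression hits the self pairing hardest because both sides are dim. The 17% shows that some protein reaches the surface, although a bright partner could be carrying that signal.

The likeliest way to be misled is by low expression, so repeat with three independent transfections, adjusting DNA until 7 matches the others. Include wild-type Cx30 titrated down to the same dimness, and swap the colours. If dim wild type still scores well while brighter 7 stays at 2 to 3%, the selectivity is convincing. You can get an early hint by comparing matched brightness ranges in your existing files.

The tag could also interfere, and the inventory may describe untagged protein. I'd give an undocumented note little weight, but sequence your plasmid and test untagged 7 with a separate reporter by dual patch clamp, against itself and 12. Use connexin-deficient mammalian cells, since HEK293FT couple natively. Neurobiotin transfer is a reasonable fallback, whereas Lucifer yellow passes poorly through Cx30. If the note refers to Xenopus oocytes, let these tests decide, since self-coupling there may not carry over to mammalian cells.

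Keep the Cx43 pairing in those repeats. That 5% is above your controls despite the dimness, and keratinocytes express plenty of Cx43, so it could matter more for patterning than the freezer note. Add Cx26 and wild-type Cx30 as partners too.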